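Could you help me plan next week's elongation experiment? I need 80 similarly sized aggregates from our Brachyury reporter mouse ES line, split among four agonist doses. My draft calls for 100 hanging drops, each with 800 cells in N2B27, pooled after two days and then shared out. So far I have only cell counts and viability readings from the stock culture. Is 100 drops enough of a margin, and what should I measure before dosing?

Switch to non-adherent, round-bottomed 96-well plates. In those wells, cells in N2B27 gather into one aggregate. In your proposed drops, they will probably form several of unequal size, so you could have far more than 100 and still lack a matched set. The familiar single aggregate in a drop applies to serum with LIF.

Here is how I would run it.

1. Count a single-cell suspension and start near 300 cells per well. Try roughly 200–800 first for your line. Very small aggregates may grow poorly, while those above about 600–800 cells tend to become disorganised or produce several outgrowths.
2. Seed at least 100 wells at your chosen number.
3. At 48 hours, verify that each contains one aggregate and measure its diameter. Keep them apart so they cannot fuse.
4. Apply your doses from 48 to 72 hours. Timing affects morphology even when sizes match.

If you are tied to drops, treat the product as a mixture.

1. Shortly before pooling, photograph around ten intact drops and average their aggregate counts to obtain k. There is only slim, descriptive evidence on this behaviour, so I can't give you k in advance.
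2. Predict your supply as 100 × k × the proportion recovered.
3. Take 800/k as the ceiling on average starting cells per aggregate. For equal spheres, diameter scales as k^(-1/3), so four would each be 63% as wide as a single one. Yours will vary around any such estimate.
4. Use the photographs to select magnification, field count and debris cutoff, keeping small aggregates in the data.
5. Report the counts for each drop and the whole size distribution.
6. Compare the pool with your prediction. If it is much lower, look for losses, fusion or too strict a cutoff. Finding about 100 would not show that all went well.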